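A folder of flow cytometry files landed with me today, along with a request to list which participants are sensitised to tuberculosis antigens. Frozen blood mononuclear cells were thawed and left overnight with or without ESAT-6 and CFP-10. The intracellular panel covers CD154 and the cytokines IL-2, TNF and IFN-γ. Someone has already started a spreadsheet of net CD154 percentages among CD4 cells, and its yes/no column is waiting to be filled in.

What catches my eye is CD154 standing alone after an overnight incubation. Its non-specific background can be substantial, and a net value still contains that background's noise plus any non-specific activation from stimulation. I could end up writing "yes" beside many unsensitised people. The cytokines are usually close to silent without sensitisation, so I'll rebuild the sheet around CD4 cells making any of the three.

After looking at each marker's raw unstimulated level, I need positive and total counts from both wells. I'll feed those to MIMOSA, or use one-sided Fisher's exact tests with Benjamini–Hochberg adjustment. A "yes" needs a false discovery rate no higher than 0.01 and a frequency at least triple the control. I accept that this loses some weak responders.

Could the CD154-only cells be real? Possibly, so they get their own column, labelled as having unconfirmed specificity. The evidence is limited and labs disagree. I'll ask for IGRA-negative and IGRA-positive samples from this population, processed identically, and see which readout tells them apart.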